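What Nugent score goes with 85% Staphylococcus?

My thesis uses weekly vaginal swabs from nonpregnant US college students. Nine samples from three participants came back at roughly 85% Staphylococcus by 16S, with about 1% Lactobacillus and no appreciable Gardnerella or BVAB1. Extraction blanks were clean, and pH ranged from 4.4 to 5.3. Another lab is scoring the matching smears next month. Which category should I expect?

Your best bet is 0–3, and the same goes for Enterococcus-dominated samples.

Working through the scoring chart suggests intermediate, because you get four points for having no lactobacilli and nothing for cocci. Actual smears from these communities tend to fall one category below that. The chart was never designed for them, and 1% of reads need not mean an absence of rods. Just one to four Lactobacillus-like rods per field give a score of 2 when nothing else counts. That explanation is plausible but unproven.

Run your table through VALENCIA after harmonizing the taxon names, and see whether these samples match IV-C4 convincingly. Keep that label, since IV-C as a whole gives mixed scores. Ask the other lab to read blind, then build a table of subtype against category. For surprising slides, request separate tallies of rods and cocci.

Report that your nine samples represent only three women. Evidence for this subtype is sparse, so higher scores remain possible. Your pH values cannot settle the category, and a low score would not establish vaginal health.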